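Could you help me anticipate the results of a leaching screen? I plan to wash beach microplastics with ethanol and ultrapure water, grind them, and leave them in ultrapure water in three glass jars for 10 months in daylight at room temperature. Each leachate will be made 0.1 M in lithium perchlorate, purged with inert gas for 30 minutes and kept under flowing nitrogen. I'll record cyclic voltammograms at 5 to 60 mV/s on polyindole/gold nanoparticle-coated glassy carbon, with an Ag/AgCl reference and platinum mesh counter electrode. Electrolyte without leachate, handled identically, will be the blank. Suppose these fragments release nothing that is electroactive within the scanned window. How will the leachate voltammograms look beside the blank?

The leachate voltammograms should look essentially the same as the blank, within normal variation between runs and electrode coatings. Both will show the electrode's own background: charging current, broad polyindole redox waves and, if your window reaches far enough, gold oxide formation and reduction. These currents will grow as you go from 5 to 60 mV/s, with no additional peaks in the leachates.

Oxygen can be reduced on gold, so could a residue pass for a leached compound? It would have to survive the purge in appreciable amounts and be more abundant in the leachates than in the blank. Thirty minutes of purging a typical cell, followed by a nitrogen blanket, leaves only traces, and your blank gets the same treatment. Any remaining oxygen signal would be small and common to both.

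The 0.1 M lithium perchlorate also dominates the conductivity of both solutions. With nothing electroactive released, the curves from all three jars should nearly overlay the blank at each scan rate.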